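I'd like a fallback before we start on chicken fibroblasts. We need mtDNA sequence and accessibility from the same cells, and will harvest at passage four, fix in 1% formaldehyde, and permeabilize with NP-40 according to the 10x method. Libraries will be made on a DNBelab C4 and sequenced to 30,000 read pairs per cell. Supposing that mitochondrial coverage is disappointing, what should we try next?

Start by asking which steps were chosen with other equipment in mind. If an inherited treatment leaves the template in a state that suits the new reactions poorly, the kind of treatment may matter more than the dose. It is easy to spend weeks adjusting a step that needs replacing.

Your candidate is the formaldehyde. It bonds protein to DNA, and one untested explanation for its weak showing on C4 is that those bonds hold up PCR after encapsulation. Low coverage could therefore persuade you that these fibroblasts are a poor source of mtDNA when they contain plenty.

Change to cold absolute methanol before titrating formaldehyde or buying more reads. With mammalian lines on C4, expect that change to take mitochondrial fragments from under a fifth to nearly two thirds, while improving transcription start site enrichment. Whether lighter formaldehyde fixation helps is unknown, and I can only suspect that chicken cells will respond as mammalian ones do.

To find out, take a single flask and keep half on your present method. Suspend the rest, washed, in 1 mL of precooled methanol on ice for 10 minutes. Rinse in cold PBS, then give them 10 minutes on ice in 0.1% NP-40 buffer without Tween-20 or digitonin. Compare mitochondrial fraction and start site enrichment at the same read depth.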